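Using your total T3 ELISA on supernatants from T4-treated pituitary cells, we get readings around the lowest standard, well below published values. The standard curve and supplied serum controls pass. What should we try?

Your supernatants probably contain too little T3 for a kit designed for serum. The passing curve and controls show that the reagents work, but don't validate culture medium. Check whether the published values came from a more sensitive RIA or LC-MS/MS method, or from more cells per milliliter.

First, spike a midrange amount of T3 into conditioned medium and the zero standard, and run both alongside their unspiked counterparts. Include cell-free medium with your T4 dose, because cross-reactivity, contaminating T3 or serum could account for your entire signal.

If recovery is about 80 to 120%, you need more concentrated samples. Halve the culture volume, use near-confluent cells, and collect at 24 to 48 hours. Alternatively, concentrate five- to tenfold by solid-phase extraction and reconstitute in zero standard, carrying a spike and the T4 blank through the process.

Poor recovery points to matrix mismatch or adsorption. Prepare standards in your culture medium, and collect into low-binding tubes, adding 0.1% BSA to protein-free samples and matching standards.

If concentrated samples still match the blank, look at conversion. Supply 30 to 100 nM selenite, reduce serum, and titrate T4 from 1 to 100 nM, since excess T4 suppresses D2. Should the signal remain marginal, use LC-MS/MS or a radiotracer assay, and report readings under the lowest standard as below quantification.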